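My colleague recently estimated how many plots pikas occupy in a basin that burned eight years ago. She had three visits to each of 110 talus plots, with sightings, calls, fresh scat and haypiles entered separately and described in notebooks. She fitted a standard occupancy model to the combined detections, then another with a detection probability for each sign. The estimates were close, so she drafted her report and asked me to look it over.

The agreement offers little reassurance, because both models assume that every record is true. Under either, one misplaced call or one old pellet judged fresh makes an empty plot occupied, so both may overstate recovery.

I recommended adding a false detection probability f_s beside each sign's true detection probability p_s, giving y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where z indicates occupancy. To make both estimable, she should return to the notebooks and grade finds individually. Fresh pellets bound by mucus confirm a resident, as does a confident sighting or fresh scat with fresh hay in one survey. These take f = 0 and establish z = 1. Other fresh pellets, hay by itself and calls remain open to error.

She should keep the scat column, since scat is commonly the easiest sign to find and supplies confirmations that calls cannot.

She can then fit by MCMC, check each sign's posterior predictions and compare with her earlier estimates. The scat-with-hay criterion is expert opinion, so she should also refit without it. Scarce confirmations would call for a simpler model and checks on the priors.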